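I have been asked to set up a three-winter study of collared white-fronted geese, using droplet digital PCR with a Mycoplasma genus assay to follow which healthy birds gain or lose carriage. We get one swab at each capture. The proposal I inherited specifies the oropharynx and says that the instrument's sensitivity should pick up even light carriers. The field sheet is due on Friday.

Before thinking about droplets, I need to ask whether the target will be in the tube. Healthy wild geese, like domestic ones, carry their mycoplasmas mainly around the cloaca. No instrument can count DNA that was never collected. With oral samples I would probably label most carriers negative, and an occasional positive would look like a bird gaining and then losing the organism.

So the field sheet will specify a cloacal swab at every capture: sterile synthetic tip, gently in 1–2 cm, rotated against the wall. It will travel cold in PCR-compatible medium and reach −20 °C or lower that day. I will add an internal amplification control so that faecal inhibition cannot pass for clearance. Positives will get species assays, M. anserisalpingitidis first, with 16S sequencing for the unassigned.

I trust the direction of the site difference more than its size, since the evidence is sparse and largely from shot birds. I will seek permission to take both swabs from a subset in the first winter and tally the discordant pairs each way.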